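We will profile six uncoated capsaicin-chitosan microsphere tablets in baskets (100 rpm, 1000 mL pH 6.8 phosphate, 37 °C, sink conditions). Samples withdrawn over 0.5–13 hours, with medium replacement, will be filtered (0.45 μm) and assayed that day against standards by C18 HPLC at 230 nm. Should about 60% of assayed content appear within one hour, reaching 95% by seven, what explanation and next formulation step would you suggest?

I first ask what the detector sees, which is anything absorbing at 230 nm at capsaicin's retention time. Phosphate and soluble excipients should mostly run near the front, and chitosan is poorly soluble at pH 6.8 and absorbs weakly. The filter removes intact microspheres. A drug-free tablet should therefore give essentially no peak there, certainly nothing resembling 60% release.

Could capsaicin disappear while samples wait? Its amide is stable near neutral pH over a working day, and sink conditions make precipitation unlikely. Some could adsorb to filters or vials, but reaching 95% of assayed content leaves little room for loss. Loss would also understate the early release, so it cannot explain the burst.

I also wonder what I'd see if little drug were really encapsulated. Free capsaicin could dissolve quickly from fine particles and slowly from coarse ones, so the tail alone doesn't prove control by chitosan. Briefly washing the microspheres and assaying the wash, alongside a tablet made from a simple physical mixture, would apportion that without changing the measured profile.

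I'd read this as a real burst, most likely from drug at or near the microsphere surfaces as the uncoated tablet wets and breaks up, followed by slower diffusion from the interior. My next step would be to coat the tablets. An enteric film such as Eudragit L100 suits gastric protection, tested for two hours in acid and then in buffer. Because it dissolves at pH 6.8, flattening the intestinal burst substantially would call for a sustained-release film or a hypromellose matrix.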